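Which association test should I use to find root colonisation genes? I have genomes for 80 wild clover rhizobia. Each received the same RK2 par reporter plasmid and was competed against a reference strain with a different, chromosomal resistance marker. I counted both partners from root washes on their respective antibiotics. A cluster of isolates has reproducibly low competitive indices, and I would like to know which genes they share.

Selective plates count only cells that still carry the marker, and some wild rhizobia readily lose RK2 par plasmids. With separate markers, an equal competitor retaining the plasmid in a fraction r of its cells scores an index of r. Any association test could therefore find genes for plasmid maintenance, so settle the phenotype first.

Passage every marked isolate without antibiotic for about 20 generations, spread on plain medium, and patch 100 or more colonies onto the drug. Also measure retention from clover inoculated with each isolate alone, at your usual harvest age. That plant value is the r you need. Stability in one isolate says little about another.

Where retention is essentially complete, keep your index. Elsewhere, recover the mixture nonselectively and assign sensitive colonies by genomic fingerprinting. Dividing the resistant count by r is an approximate fallback. Recalculate the index as the final isolate-to-reference ratio over the initial ratio, and redo severe cases with a chromosomal tag validated against the parent.

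Then fit the corrected log indices with a mixed model that accounts for relatedness.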